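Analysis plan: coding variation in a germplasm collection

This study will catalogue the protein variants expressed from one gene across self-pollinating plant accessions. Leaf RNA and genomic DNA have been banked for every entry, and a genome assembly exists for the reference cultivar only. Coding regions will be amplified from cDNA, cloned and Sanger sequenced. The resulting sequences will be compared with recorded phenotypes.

Clone frequencies reflect amplification efficiency as well as transcript abundance. Even in homozygous material, duplicated first exons with differing 5′ UTRs can let the primer determine the leading sequence. Every accession will therefore be amplified separately with two non-overlapping 5′ UTR primers and one shared 3′ UTR primer. About twelve clones per reaction will be scored independently. A single call will require support from both primers and no recurring alternative except splice variants. All other cases will undergo genomic sequencing, including the upstream region, to assign transcripts to copies or alleles before comparison with phenotypes.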